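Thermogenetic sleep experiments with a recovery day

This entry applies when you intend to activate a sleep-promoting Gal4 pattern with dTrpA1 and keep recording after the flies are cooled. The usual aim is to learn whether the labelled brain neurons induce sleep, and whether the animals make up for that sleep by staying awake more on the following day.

1. Build the activation genotype with and without tsh-Gal80, which suppresses ventral nerve cord expression. In males in constant darkness, one driver is known to keep its sleep induction but lose its later drop under this suppression, so apparent rebound can require additional cells.
2. Include parental controls for both versions. They account for warming and genetic background, although they cannot tell you which labelled cells act.
3. Image GFP in brain and cord with and without Gal80, keeping confocal settings identical. An unchanged behaviour means little if suppression failed.
4. Record all groups together for a day at 22°C, 24 hours at 29°C and a day at 22°C. Use your intended sex and lighting, since the separation is untested or unconfirmed elsewhere.
5. Subtract baseline and compare the versions directly within each phase. Require comparable induction, because weaker induction could itself reduce a real rebound.
6. If the drop is unchanged, keep homeostasis as a hypothesis. If it is reduced, report that tsh-Gal80-sensitive cells contribute and do not cite it as evidence of brain-driven homeostasis.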